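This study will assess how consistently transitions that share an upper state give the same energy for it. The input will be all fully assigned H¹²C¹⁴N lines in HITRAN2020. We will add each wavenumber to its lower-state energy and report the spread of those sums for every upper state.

Labels will be repaired first. Some two fifths of these lines have the wrong branch and upper J, so direct grouping would mix rotational levels. Their intact properties will identify them in the parent list, chiefly ExoMol 2014. We will match only on lower-state assignment, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, using common temperature and abundance conventions. Wherever upper J conflicts, the parent's branch will be substituted. Unmatched lines will be flagged. Groups will then be formed from the corrected labels, without any wavenumber cut.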